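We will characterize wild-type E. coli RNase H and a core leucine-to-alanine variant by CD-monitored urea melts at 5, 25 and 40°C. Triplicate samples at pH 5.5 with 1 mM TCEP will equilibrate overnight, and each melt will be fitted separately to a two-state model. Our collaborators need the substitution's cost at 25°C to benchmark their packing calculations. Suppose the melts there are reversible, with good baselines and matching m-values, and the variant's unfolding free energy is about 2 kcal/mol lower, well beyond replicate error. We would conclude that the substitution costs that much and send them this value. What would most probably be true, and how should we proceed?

The first thing I wonder about is the two-state assumption, because E. coli RNase H folds through a partly structured intermediate. If the substitution made that species appreciably populated at equilibrium, the fit could misstate the cost. However, that would usually broaden the transition and lower the apparent m-value. Your matching m-values and good baselines argue against it, and also against a large change in residual structure in the unfolded state.

Next comes chemistry during the overnight incubation. The wild type has three free cysteines, but TCEP and pH 5.5 make oxidation unlikely. Carbamylation from urea should be minor at that pH and 25°C, and reversibility argues against aggregation or other lasting damage. Overnight is also ample for this protein to equilibrate at that temperature. Any trouble at 5 or 40°C can't leak into your number, because the melts are fitted separately.

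Extrapolating to zero urea adds uncertainty, but with matching slopes the difference rests mainly on the shift in midpoint, which is well determined. The size is sensible too, since removing three carbons from a buried leucine commonly costs a few kcal/mol, depending on how the core relaxes.

Most probably, then, the substitution really does destabilize the protein by about 2 kcal/mol at 25°C, and I would be quite confident in that reading. Proceed as planned and send your collaborators the value as the difference in unfolding free energy, with its error and the buffer conditions.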